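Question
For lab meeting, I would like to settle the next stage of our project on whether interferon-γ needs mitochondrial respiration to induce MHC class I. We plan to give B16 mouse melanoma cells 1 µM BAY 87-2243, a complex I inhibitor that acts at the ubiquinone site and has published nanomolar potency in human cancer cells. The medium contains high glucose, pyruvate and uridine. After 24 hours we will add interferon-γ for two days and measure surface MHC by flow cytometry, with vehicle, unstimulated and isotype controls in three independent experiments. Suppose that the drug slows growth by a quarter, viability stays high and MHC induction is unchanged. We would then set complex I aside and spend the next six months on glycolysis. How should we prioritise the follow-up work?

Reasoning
Before I rank any glycolysis experiments, I need to know what unchanged MHC would mean. It counts against complex I only if complex I was actually inhibited, and our controls all concern staining and induction.

Could the medium hide an effect? Pyruvate and uridine let cells grow with little respiration, so they might mask a need for NAD+ regeneration or nucleotide synthesis. That narrows the claim, but induction in cells that cannot respire would still show that respiration itself is dispensable under these conditions. Could the timing be wrong? A day of pretreatment is ample for a direct enzyme inhibitor, so I can drop that.

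What about the dose? One micromolar looks generous, but that margin comes from human cells, and B16 is a mouse line. The ubiquinone channel is partly built from mitochondrially encoded subunits, which vary between species, and a few substitutions can greatly change inhibitor binding. Rotenone works across mammals, but a compound optimised in human cells need not. I don't know this drug's potency in B16, so weak inhibition is a real risk, though not an established fact.

Doesn't the slower growth show that it worked? No, because losing a quarter of growth fits a full block cushioned by the medium, a partial block or an unrelated effect. High viability fits all three too. We could therefore get exactly the proposed result, three times over, from cells that were still respiring.

So my first priority is to measure oxygen consumption in B16 cells in our medium, with vehicle or 1 µM drug, at the times when interferon is added and MHC is read. Adding rotenone and then antimycin during the measurement will show how much complex I respiration remains. If the drug has removed essentially all of it, I will accept the negative result for this medium and move to glycolysis. If much remains, I will repeat the MHC experiment with a rotenone dose that demonstrably blocks it. I am confident that this week of work should come before we commit six months.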